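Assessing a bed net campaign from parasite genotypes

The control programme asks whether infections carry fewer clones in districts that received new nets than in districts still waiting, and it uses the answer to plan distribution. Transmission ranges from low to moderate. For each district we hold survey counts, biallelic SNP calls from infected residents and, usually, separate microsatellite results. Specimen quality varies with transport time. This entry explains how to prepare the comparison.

1. Choose each district's upper bound first. When estimating multiplicity of infection with THE REAL McCOIL's categorical method, set maxCOI to the highest value credibly supported by independent local genotyping, and keep the starting value, M0, within it. One generous cap for everyone seems fair, but at low transmission it can give very high estimates to single-clone samples with no heterozygous calls. A few of these can inflate a protected district's mean and conceal a real benefit. Standardize the selection rule and let the value differ.

2. Count infected, genotyped people. The default requires 20 samples per locus, and a survey of 300 people at 5% prevalence supplies only about 15.

3. Tabulate missing, heterozygous and homozygous minor-allele fractions for every sample. Inflated estimates particularly affect samples with many missing or minor-allele calls, so slow transport could masquerade as higher transmission. Flag high estimates with few heterozygous calls.

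4. Check estimates against the calls. For m unrelated clones, expected heterozygosity is the mean of 1 − p^m − (1 − p)^m over called loci, where p is allele frequency. A large shortfall casts doubt on m.

5. Repeat with other caps and starting values, comparing individuals, including single-clone calls. Jumps in homozygous samples indicate artifacts. Raise the cap if samples reaching it have heterozygosity supporting more clones, since an overly low cap could manufacture an apparent campaign effect.

6. Recalculate the district contrast under each setting and say whether the conclusion holds. Where local genotyping is absent, present several caps. Choosing a cap can be circular, and the supporting evidence comes from simulations in which the true maximum was known.

7. Handle any high-transmission district separately, because tight caps do not suit it. Consider varcoding, which divides a sample's distinct non-upsA DBLα types by the number recovered per single-clone control, about 45. Expect it to undercount when genes drop out.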